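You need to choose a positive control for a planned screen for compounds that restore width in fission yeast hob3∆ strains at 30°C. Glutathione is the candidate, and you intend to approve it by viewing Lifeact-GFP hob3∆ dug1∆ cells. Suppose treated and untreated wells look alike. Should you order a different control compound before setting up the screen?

Check the strain and readout before replacing the compound. No visible change is expected in this tagged strain, although glutathione narrows its untagged counterpart to roughly normal width. Masking by the reporter is possible, as is a change too subtle to see without measuring.

To qualify the control, grow untagged wild type, hob3∆ and hob3∆ dug1∆ in liquid EMM2, with and without 1 mM glutathione, for 16 hours at 30°C. Use three biological replicates, stain with calcofluor and measure width at the septum. Calculate untreated minus treated width for each strain.

Expect narrowing in the double mutant, but none in hob3∆ with the degrading enzyme intact. Set the screen's control response from the double mutant's own untreated wells, because deleting dug1 already corrects much of the defect.

A screen that must use the tag needs both versions measured side by side, with masking estimated as untagged rescue minus tagged rescue and a confidence interval. Otherwise, keep glutathione as the control and run it in untagged hob3∆ dug1∆.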